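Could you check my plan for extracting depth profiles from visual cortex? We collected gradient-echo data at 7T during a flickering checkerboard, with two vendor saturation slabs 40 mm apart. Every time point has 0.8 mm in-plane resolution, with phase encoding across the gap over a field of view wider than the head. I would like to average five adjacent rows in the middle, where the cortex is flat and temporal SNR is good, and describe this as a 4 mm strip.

Your plan is sound. Slab edges determine a strip's width when the acquisition sums across it without phase encoding. In that situation, tissue surviving under the soft edges enters the depth profile, and the gap needs calibrating against a measured width. You encoded that direction at every time point and covered the whole head. Any incompletely suppressed tissue therefore appears in its own voxels, without collapsing or wrapping into yours.

Correct the images for motion and align the anatomy to them. Mark the pial and white matter boundaries, then select your five central rows. Average across those rows at matching cortical depths, and fit the checkerboard response at each depth in the usual way. Express the result as percentage change from that depth's baseline.

Report a nominal strip width of 5 × 0.8 mm = 4 mm, together with the slice thickness and any smoothing. Since temporal SNR is already good in those rows, leave the slabs where they are and proceed with the data you have.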